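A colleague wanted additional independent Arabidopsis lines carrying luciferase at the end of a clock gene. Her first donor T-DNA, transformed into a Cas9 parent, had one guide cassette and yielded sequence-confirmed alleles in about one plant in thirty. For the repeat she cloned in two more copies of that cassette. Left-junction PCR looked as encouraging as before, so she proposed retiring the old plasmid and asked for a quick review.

Keep the old plasmid and use it for the extra lines. Once a single guide delivers a few percent precise knock-ins, more copies may bring no additional cutting and can shrink that yield severalfold. Adding different guides carries the same risk. Her junction bands offer no reassurance, because an allele repaired correctly on just one side also gives a band, and such positives can remain common while usable alleles become rare.

She should retest the new DNA with primers beyond both homology arms, confirm that full-length products are correct, and divide the confirmed plants by all transformants screened. With the original plasmid, 3/p plants give about a 95% chance of at least one event, where p is the precise rate. That means ninety plants here, and more for several lines.

Extra cassettes would deserve a try if her locus targeted poorly. Support for this rule comes from few loci, and labs disagree, so she can check it by transforming both plasmids together and comparing precise counts with Fisher's exact test.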